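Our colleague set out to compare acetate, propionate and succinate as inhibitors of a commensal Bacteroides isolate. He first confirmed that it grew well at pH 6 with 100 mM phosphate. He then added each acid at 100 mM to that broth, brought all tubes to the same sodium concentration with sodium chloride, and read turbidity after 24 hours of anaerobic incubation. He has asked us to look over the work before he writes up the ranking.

The ranking is not ready, because every acid was measured in strong phosphate. A buffer that does no harm by itself can sharply deepen inhibition, or make a mildly beneficial acid suppress growth. His preliminary check contained no acid and could not reveal this.

The essential repair is to test all three acids and an acid-free control at 0, 10, 50 and 100 mM phosphate. He should proceed as follows.

1. Prepare those sixteen media for three independent cultures, with uninoculated blanks. Adjust each complete medium to pH 6. Measure pH after sterilization and gas equilibration, and again at harvest.

2. Work out ionic strength as I = ½Σcz², where c is molar concentration and z is charge, counting counterions and titrant. Find the charged forms from base/acid = 10^(pH − pKa). At 100 mM and pH 6, acetate or propionate contributes about 0.10 M, succinate 0.25 M and phosphate 0.13 M. Matching sodium does not match ionic strength.

3. Drop the salt top-up, which may itself increase inhibition. Run separate sodium chloride controls at each acid's ionic strength. To explore an interaction, also combine the acid with sodium chloride in place of phosphate at equal ionic strength.

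4. Express each blank-corrected reading as a fraction of the acid-free reading at its own phosphate level, and look for fractions that change. Fit turbidity to acid, phosphate and their interaction. Model ionic strength separately, because those factors largely fix it.

5. Adopt the least phosphate that keeps pH within 0.2–0.3 units, checking agreement with neighboring levels. Tackle drift first with less sugar, earlier readings or automatic titration. Where levels disagree, present each with its final ph, as drift may contribute.

Support for this effect is limited, it varies with pH, and ionic strength is only a possible cause. Even 50 mM must prove acceptable in his own tubes.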